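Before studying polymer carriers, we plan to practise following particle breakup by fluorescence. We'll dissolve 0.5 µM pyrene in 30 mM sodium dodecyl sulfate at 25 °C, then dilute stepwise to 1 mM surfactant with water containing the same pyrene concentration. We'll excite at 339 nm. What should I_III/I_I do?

Excimer emission often troubles pyrene measurements, but you have far too little probe for that to matter.

Predicting breakup from a polarity probe does depend on where the probe starts. In pyrene end-labelled poly(ester amide) particles, the ratio begins at a water-like 0.61, possibly because the label is already in polar surroundings, and it rises on degradation before sometimes falling partway back.

Your probe, however, is free pyrene in dodecyl sulfate micelles, a textbook case of a site less polar than water. When the micelles disappear, it has only water to go to.

Expect the ordinary fall, from roughly 0.9 to roughly 0.6, with the steepest change near the critical micelle concentration of about 8 mM. Space your dilutions closely there, plot the ratio against surfactant concentration, and read the drop as loss of micelles.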